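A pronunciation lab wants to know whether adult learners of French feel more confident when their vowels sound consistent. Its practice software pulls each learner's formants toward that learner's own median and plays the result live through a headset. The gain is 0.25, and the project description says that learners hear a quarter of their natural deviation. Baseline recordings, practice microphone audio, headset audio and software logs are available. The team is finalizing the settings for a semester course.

**Question 1. Does the setting justify saying "a quarter"?**

It does not. Live shifting relies on imperfect formant estimates and filters, whose errors can outweigh the small deviation meant to remain. Even gain 0 can leave roughly half. The logs cannot settle the matter, since they list requested targets.

**Question 2. How should the team find out what learners receive?**

They should analyze microphone and headset audio with a separate offline tracker, averaging over 40–60% of each vowel. Each formant becomes c = 1200 × log2(F / baseline median), using the offline median for that learner, vowel and window. Each trial's distance is D = sqrt(c1² + c2²). They should report R = mean heard D / mean produced D for every learner.

**Question 3. Which gain should the course use?**

They should pilot 0 and increase it only if R is clearly under 0.25, which may be unreachable. The rough half comes from a single implementation, so theirs could differ. Because measurement errors and constant offsets also inflate R, they should inspect the tracks and confirm that gain 1 gives R near 1.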